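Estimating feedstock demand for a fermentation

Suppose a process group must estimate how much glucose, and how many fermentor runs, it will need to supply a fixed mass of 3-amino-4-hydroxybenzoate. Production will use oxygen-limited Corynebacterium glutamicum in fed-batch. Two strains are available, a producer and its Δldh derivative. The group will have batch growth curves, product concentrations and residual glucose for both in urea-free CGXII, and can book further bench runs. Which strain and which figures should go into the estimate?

The estimate depends on choosing the right strain, and the batch growth curves are misleading on that point. In this medium the mutant reaches roughly half its parent's biomass, although that gap is uncertain, yet gives about 1.7 times the titre. Its poor growth is not a fixed cost of the deletion, because urea improves it. Why urea helps is unknown. Settle the medium and strain before doing any costing.

1. Grow both strains side by side, with and without urea, in replicate. Compare several doses, since no best dose is established. Keep volume, agitation and aeration identical.
2. Measure biomass and titre. The evidence covers only one Δldh strain in a lysine-producing background, and urea's own effect on production is not established.
3. If urea improves the mutant's growth without costing titre, use it for both strains in fed-batch. If both gain equally, regard it as a general medium improvement. If it does nothing, look for another limit, but retain a slow grower with good titre.
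4. Run both strains in fed-batch in the same medium. With urea, expect the mutant's growth and glucose uptake to keep pace for about the first three days, and its final titre and yield to be about a third higher.
5. Measure by-products at both stages. The mutant makes much less acid in urea-free batch, but in fed-batch with urea it makes about 1.5 times the parent's acetate and, temporarily, about twice the succinate.
6. Calculate yield Y as grams of product formed per gram of glucose consumed. For a required mass M and recovery fraction r, glucose consumed is M/(rY), to which any unused glucose must be added. For final titre T and harvest volume V, the number of runs is M/(rTV), rounded up.

Larger scales remain untested, so repeat the comparison there before placing bulk orders. Base the estimate on the strain with the better fed-batch titre and yield, using its measured values.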